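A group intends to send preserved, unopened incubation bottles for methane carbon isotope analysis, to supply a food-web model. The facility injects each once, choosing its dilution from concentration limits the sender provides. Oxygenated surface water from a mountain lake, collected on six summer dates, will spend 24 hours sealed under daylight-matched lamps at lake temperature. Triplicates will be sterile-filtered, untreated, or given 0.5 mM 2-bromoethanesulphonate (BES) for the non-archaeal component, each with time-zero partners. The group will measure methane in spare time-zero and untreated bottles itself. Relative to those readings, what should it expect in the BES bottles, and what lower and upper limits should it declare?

The group's readings will give methane present at the start and the net result of production and oxidation in untreated water. It is tempting to place the BES bottles between them, reasoning that an inhibitor removes the archaeal share and leaves the rest. That requires BES to do nothing except subtract one source, and none of the planned concentration measurements tests this.

BES is a coenzyme M analogue that inhibits the final step of archaeal methanogenesis. In illuminated, oxygenated surface water, that pathway may contribute little, with methane coming instead from bacteria and phytoplankton. Those organisms will be receiving 0.5 mM of a reactive organosulphur compound, a large addition to a dilute mountain lake. It could act as a substrate, disturb photosynthetic metabolism, stress cells into releasing methylated precursors, or interfere with methane oxidation. Any of these could leave more methane than in the untreated bottles, and I cannot put a ceiling on the increase from the facts given.

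Time zero is not a secure floor either, because oxidation can continue while production is inhibited. The sterile-filtered bottles lack both the cells and the BES, so they cannot bound this response. Sealing and preservation should hold the final concentration steady, but say nothing about what it is.

An unexpected concentration would be harmless if the facility could dilute and inject again. With one injection, an understated upper limit risks overloading the measurement and losing the isotope value, while an arbitrarily generous one risks too small a peak. The BES bottles might resemble the untreated ones, but the group should be prepared for them to be substantially higher.

I would declare no BES limits from those two readings. The group should incubate spare BES bottles on each of the six dates, measure their methane itself, and declare limits bracketing each date's values with room for replicate scatter. If they clearly exceed the untreated values, their isotope signature should stay out of the food-web model, since it would partly reflect methane caused by the treatment.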